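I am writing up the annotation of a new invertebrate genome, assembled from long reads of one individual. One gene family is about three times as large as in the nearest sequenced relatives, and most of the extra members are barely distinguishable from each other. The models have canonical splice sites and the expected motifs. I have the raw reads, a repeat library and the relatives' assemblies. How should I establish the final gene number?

Checking read depth for uncollapsed haplotypes is the natural first move, but normal depth will not settle this. A host-like gene within a large, repeatedly integrated DNA virus also has normal depth, since every copy exists. It can have good splice sites and motifs as well. How often this inflates families is unknown, so examine your own loci.

Above all, find out what is being repeated. Compare the loci with your repeat library and known endogenous viruses, and align their flanks. If the similarity spans adjacent genes, extend a consensus through successive BLASTN searches until you reach both termini. Keep contigs that look purely host-like, and use protein profiles to seek viral polymerase, capsid and envelope genes.

Map the consensus back. Element copy number is nonoverlapping matched length divided by consensus length, and should be near half the junction count. Compare this with the number of near-identical genes, then verify each gene's position.

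Tabulate virus-borne, unresolved and host copies separately, screen the relatives likewise, and assess only the host copies for allelism and duplication.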